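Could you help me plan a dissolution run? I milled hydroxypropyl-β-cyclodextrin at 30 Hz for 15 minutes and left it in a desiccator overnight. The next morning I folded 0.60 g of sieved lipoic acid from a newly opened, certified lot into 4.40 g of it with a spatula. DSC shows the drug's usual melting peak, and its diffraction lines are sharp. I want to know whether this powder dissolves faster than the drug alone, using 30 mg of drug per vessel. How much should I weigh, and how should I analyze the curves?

Your lipoic acid went in after the milling had finished. This drug can degrade when it is inside a running mill, probably because ball impacts generate local heat and shear even in a cooled jar. Yours met only a spatula at room temperature, so you can calculate the dose from the masses you combined. The melting peak and sharp lines are what a simple blend should show.

1. Calculate the loading as 0.60 g divided by 5.00 g, or 12%. Each 30 mg dose therefore takes 250 mg of blend.
2. Mix thoroughly but gently before sampling, since powders of different particle sizes can separate. Weigh at least three portions from different parts of the container.
3. Weigh the same number of 30 mg portions of plain lipoic acid. Use the same lot and sieve fraction, so that drug particle size does not confound the comparison.
4. Run both materials at 37 °C with identical medium, volume and stirring speed. Choose a volume that could dissolve at least three times the dose, and control the pH, because this acid's solubility depends on it.
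5. Withdraw samples at 2, 5, 10, 15, 30 and 60 minutes, replacing each with warm medium. Filter promptly and measure the drug by HPLC at 215 nm against fresh standards.
6. Multiply each concentration by the vessel volume and add the drug removed in earlier samples. Divide by 30 mg and multiply by 100 to obtain the percentage dissolved.
7. Plot the means with their standard deviations, and compare the materials at an early time chosen beforehand, such as 10 minutes.

If the blend is faster, improved wetting and complexation in solution are reasonable explanations. Report the material as a physical mixture with premilled cyclodextrin, and read its curve in the ordinary way.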